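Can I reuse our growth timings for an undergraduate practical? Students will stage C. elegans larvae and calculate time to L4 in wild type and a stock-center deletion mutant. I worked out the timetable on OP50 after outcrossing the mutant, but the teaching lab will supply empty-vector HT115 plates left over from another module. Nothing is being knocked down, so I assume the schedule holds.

Time your outcrossed lines on pure HT115 first, beside wild type and an independent allele of the same gene, and use a line that matches that allele. A background mutation can be almost invisible on OP50 yet severe on HT115 without any knockdown. The copper-importer mutation in RB2355 roughly doubles development time, and outcrossing can leave such mutations in place. Start from bleached eggs, since even 1% OP50 can mask the delay, and allow five days. How often this happens is unknown, but your students could end up blaming the wrong gene.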